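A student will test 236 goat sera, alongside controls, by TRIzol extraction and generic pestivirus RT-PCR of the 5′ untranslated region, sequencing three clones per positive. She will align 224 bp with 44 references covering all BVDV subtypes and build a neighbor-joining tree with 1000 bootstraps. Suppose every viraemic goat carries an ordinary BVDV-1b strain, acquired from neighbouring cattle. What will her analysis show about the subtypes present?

Generic pestivirus primers bind conserved parts of the 5′ untranslated region and will readily amplify BVDV-1b. Could 224 bp be too little to type it? That would matter for resolving deep branches, transmission chains or unusual subtypes, but the fragment includes variable stretches that routinely distinguish ordinary 1b strains, and her references cover every subtype. Clones from one goat should be nearly identical, and occasional PCR errors will be too few to move them between subtypes. Bootstrap support may be modest for the finer branches without changing the assignment. Her tree will group the sequences from all positive goats with the 1b references, showing BVDV-1b as the only subtype detected.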